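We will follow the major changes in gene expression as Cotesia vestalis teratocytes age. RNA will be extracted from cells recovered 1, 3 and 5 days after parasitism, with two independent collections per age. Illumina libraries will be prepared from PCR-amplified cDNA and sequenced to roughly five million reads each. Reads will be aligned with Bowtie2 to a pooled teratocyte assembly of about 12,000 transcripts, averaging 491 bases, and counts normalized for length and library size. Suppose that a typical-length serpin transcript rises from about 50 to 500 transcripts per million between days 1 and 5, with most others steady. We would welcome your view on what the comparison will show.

Standard RNA-seq comparisons grew up around well-annotated organisms and cell populations of broadly similar RNA content. They rely on having enough reads per transcript, a reference to which reads can be assigned, and a reasonably stable background for normalization. Your teratocytes are unusual cells, so it is worth seeing whether they meet those conditions.

Five million reads is modest, and rare transcripts will be patchily detected. For a transcript of typical length, however, 50 transcripts per million corresponds to roughly 250 reads, and 500 to roughly 2,500. Even if only half your reads align, counting noise at the lower level is about 9%, which is tiny beside a tenfold change. Depth would need to be tens of times lower to put this result in doubt. Your short contigs may split some genes into pieces, but all ages share one reference, so that effect largely cancels. Bowtie2 is also appropriate, since assembled transcripts need no spliced alignment.

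The background deserves a thought because teratocytes enlarge greatly, become polyploid and secrete heavily. If a few secretory transcripts took over the library, the normalized values of everything else would fall together. You have most transcripts holding steady, so there is no such shift to explain the serpin's rise. Total RNA per cell may well increase with age, which means your values describe each transcript's share of the pool, and the increase in copies per cell could be larger.

You should see a clear, roughly tenfold rise in the serpin's relative expression from day 1 to day 5 against a largely unchanged background, with day 3 showing whether it comes early or late. The design suits your aim of following major changes. Run the differential test on the underlying counts, and avoid treating a rare transcript's absence at one age as proof that it is switched off.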